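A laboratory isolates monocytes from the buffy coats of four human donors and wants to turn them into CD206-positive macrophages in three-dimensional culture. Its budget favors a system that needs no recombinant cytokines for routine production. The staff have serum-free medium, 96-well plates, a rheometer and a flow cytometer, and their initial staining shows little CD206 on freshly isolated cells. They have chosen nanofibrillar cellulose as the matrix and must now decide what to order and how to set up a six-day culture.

Order phosphorylated wood nanofibrils at 0.5% (w/v), with about 0.84 mmol/g of phosphate. Multiplying that content by 0.162 gives the approximate degree of substitution, 0.14.

This choice largely determines the yield. Catalog "anionic" gel is usually carboxylated, and negative charge alone does not predict induction. Even at similar stiffness and substitution, expect roughly four cells in five to become positive with phosphate, half as many with carboxylate, and a quarter of cells with sulfate. The mechanism is unknown.

Keep the additions concentrated so that the gel is barely diluted.

1. Autoclave the gel at 121°C for 15 minutes and let it cool.
2. Using a positive-displacement pipette, blend one volume of 10× PBS into 19 volumes of gel.
3. Blend one volume of concentrated monocytes into 20 volumes of this mixture, at a density chosen in a pilot.
4. Dispense 40–50 µL per well and overlay to 200 µL total with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
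5. Add 100 µL of medium on day three.
6. On day six, measure the CD206-positive fraction and fluorescence intensity against each donor's unstimulated and M-CSF/IL-4 controls.

Measure viability directly on day six, and use more than one readout. ATP may be as low as a third of its level on plastic without a matching rise in death. If you compare gel chemistries, adjust their solids to match storage modulus at 37°C, since equal concentrations differ in stiffness.

Support for the method is limited to few donors and one phosphorylated material, so check each new supply against these controls. Expect the cells to lack CD163 and release more IL-1β than cells on plastic, which may rule them out where conventional M2a macrophages are required.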